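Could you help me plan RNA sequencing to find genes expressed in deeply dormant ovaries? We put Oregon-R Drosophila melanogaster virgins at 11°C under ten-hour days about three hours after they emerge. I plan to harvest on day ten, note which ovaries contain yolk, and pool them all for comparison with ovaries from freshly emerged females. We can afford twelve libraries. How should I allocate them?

Settle the harvest date first, because day-ten libraries could largely reflect yolk deposition. Roughly half of such females carry yolk at one to two weeks. It becomes scarcest around three weeks, then reappears in about half by six to nine without warming.

These timings are provisional, so pilot your strain at 0, 1, 2, 3, 4, 6 and 9 weeks. Each time, dissect four independent groups of ten and count females with any chamber at stage 8 or later. Then sequence six independent pools harvested at the minimum and six reference pools.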